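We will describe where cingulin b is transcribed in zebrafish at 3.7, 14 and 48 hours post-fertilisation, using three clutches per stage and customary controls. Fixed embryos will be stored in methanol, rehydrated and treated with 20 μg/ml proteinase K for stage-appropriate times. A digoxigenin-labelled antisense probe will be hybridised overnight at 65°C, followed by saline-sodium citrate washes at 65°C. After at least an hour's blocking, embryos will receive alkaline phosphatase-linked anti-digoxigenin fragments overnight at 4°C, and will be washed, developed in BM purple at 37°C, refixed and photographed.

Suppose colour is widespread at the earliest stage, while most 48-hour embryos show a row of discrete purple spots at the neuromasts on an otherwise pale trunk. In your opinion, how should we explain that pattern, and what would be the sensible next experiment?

The pattern is best explained by cingulin b mRNA being broadly distributed in the early embryo and later enriched in lateral line neuromasts. The sensible next experiment is to remove the gene's function and ask whether those organs form normally.

At 3.7 hours, zygotic transcription has only recently begun, so widespread colour probably reflects largely maternal RNA. Staining embryos at the two- to four-cell stage would establish that contribution. By 48 hours, the posterior lateral line primordium has deposited a row of neuromasts along each flank. Their cells form polarised rosettes with prominent apical junctions, making them a natural place to express a cingulin, which is a tight junction-associated protein.

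Could these exposed organs simply be catching probe or antibody, or supplying their own phosphatase activity? For that to explain the spots, they would have to stain independently of the antisense sequence, and so would also appear in the customary sense-probe or no-probe controls. Overnight hybridisation at 65°C largely inactivates endogenous phosphatase, while the hot washes and blocking limit non-specific binding. With those controls blank, discrete spots on a pale trunk in most embryos across three clutches are good evidence of expression. The pale surroundings indicate lower abundance, though not necessarily absence.

For the functional experiment, make a CRISPR loss-of-function allele in a lateral line reporter background such as cldnb:lynGFP. Compare mutants with stage-matched siblings, scoring primordium migration at about 30 to 36 hours and neuromast number and spacing at 48 hours, blind to genotype. Add ZO-1 staining to assess apical junctions, and count hair cells at about three days. Because the early signal suggests a maternal supply, examine maternal-zygotic mutants if zygotic mutants look normal. This would show whether neuromasts need the gene that they express.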